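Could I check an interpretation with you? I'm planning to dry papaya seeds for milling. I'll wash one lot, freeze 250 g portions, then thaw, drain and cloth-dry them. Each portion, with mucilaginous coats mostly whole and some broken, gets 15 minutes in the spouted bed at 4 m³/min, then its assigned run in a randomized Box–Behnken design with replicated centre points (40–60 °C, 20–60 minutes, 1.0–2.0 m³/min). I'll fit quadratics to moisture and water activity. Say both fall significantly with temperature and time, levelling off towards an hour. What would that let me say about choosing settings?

Let's follow a portion through. Washing wets the mucilage, freezing and thawing make the coats leaky, and the cloth removes water while breaking more of them. We could therefore get loads that clump and dry differently. But 250 g holds thousands of seeds from one lot, so the mix of coats should be similar between portions. To obscure the settings, the scatter would have to rival the effect of 20 °C or 40 minutes. The centre points measure that scatter, and significant trends would show that it hadn't swamped them.

Next come the 15 minutes at 4 m³/min. Besides loosening the load, that will rub off some coat and evaporate water. If it nearly finished the drying, we'd see little dependence on the later run time. We're supposing a clear fall, so there was still water to remove. Every portion gets this step, so it simply becomes part of the process that our model describes.

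Then we look at the levelling off. That is physically sensible, because surface water leaves quickly, internal water leaves slowly, and the seeds approach equilibrium with the air. A quadratic must eventually turn upwards, though, so we should read any fitted minimum near an hour as diminishing returns.

We could therefore say that, for this lot with this pretreatment, hotter and longer runs give drier seeds within the tested range, with little extra gain towards 60 minutes. We'd overlay the two surfaces and choose the shortest or coolest run that meets our milling moisture target and a water activity comfortably below about 0.6. If airflow has little effect, we'd use the lowest flow that spouts reliably. Finally, we'd confirm that setting and mill the product, especially if it lies near a corner, which Box–Behnken designs don't test.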